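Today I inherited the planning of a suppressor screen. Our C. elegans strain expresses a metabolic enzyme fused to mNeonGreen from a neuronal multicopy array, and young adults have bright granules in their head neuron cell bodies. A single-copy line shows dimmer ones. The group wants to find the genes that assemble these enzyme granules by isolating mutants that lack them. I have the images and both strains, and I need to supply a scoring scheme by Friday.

Before deciding how to score granule loss, I need to know whether the enzyme makes the granules. Unfused mNeonGreen can form foci just under a micrometre wide in these cell bodies, although it is monomeric in vitro. We could spend months mapping genes that affect tag aggregation. The single-copy line does not reassure me, since such foci weaken but persist at that dose. Switching termini could preserve them too.

Two experiments matter most. First, I will express mNeonGreen alone with the same promoter, matching expression, neurons and age, and compare the size and frequency of foci in unsaturated images.

Second, I will rebuild the fusion with monomeric EYFP, which stays diffuse alone even when overexpressed. I must confirm A206K, because ordinary EYFP forms some foci. I will avoid mCherry, which also aggregates. Both fusions should be compared at similar expression, ideally as knock-ins, so that I am changing only the tag.

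Next I will photobleach granules and diffuse regions in about ten animals per condition. I will start with 200 ms at full power and record for 45 seconds, adjusting until the diffuse control clearly bleaches and recovers. After correcting for background and imaging losses, recovery is (final − postbleach)/(prebleach − postbleach). Overexpressed tag foci should regain only about a third, but real stable assemblies can be equally sluggish, so this cannot decide the matter.

The tag might also be collecting in lysosomes. Acid quenches EYFP, making that unlikely for granules visible with it, but I will check a lysosomal marker.

The evidence on this artefact is thin and concerns unfused tags in young adult head neurons, so our own controls must decide. If granules survive the swap near native expression, are absent with tag alone and agree with antibody staining, we will screen the EYFP line. Until then, Friday's plan will call them possible tag aggregates.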